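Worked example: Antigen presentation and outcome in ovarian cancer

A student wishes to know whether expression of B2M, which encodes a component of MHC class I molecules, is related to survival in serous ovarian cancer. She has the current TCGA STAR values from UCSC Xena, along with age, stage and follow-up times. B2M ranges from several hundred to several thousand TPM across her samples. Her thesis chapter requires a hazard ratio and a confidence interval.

Fit a single adjusted Cox model to the data already in hand. A parallel analysis of a second quantification earns its place when a gene lies near or below 1 TPM, where a few differently assigned reads can reshuffle patients and alter the conclusion. That figure is only a rough guide, but even the lowest B2M value here is hundreds of times higher. Read scarcity is not a concern.

The student should keep one primary tumor per patient and attach the clinical records, censoring survivors at their last follow-up. Xena supplies log2(TPM + 1), so no further logarithm is needed. Subtracting the mean and dividing by the standard deviation gives a convenient unit. She enters this value as a continuous predictor alongside age and stage, then inspects the Schoenfeld residuals, stratifying by stage if its hazards are not proportional.

Her chapter should state the hazard ratio per standard deviation, its 95% confidence interval, the numbers of patients and deaths, and the pipeline and release. She can interpret it in the ordinary way, as an adjusted association within this cohort.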